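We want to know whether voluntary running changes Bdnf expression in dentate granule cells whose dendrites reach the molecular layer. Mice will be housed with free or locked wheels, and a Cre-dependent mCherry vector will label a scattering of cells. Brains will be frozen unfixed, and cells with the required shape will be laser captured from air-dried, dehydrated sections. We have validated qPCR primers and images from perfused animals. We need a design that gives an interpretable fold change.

Start from what enters the tube. Measured abundance is approximately fT + (1 − f)B, where f is the fraction of RNA from the intended cells, T is abundance in those cells and B is abundance in everything else. The fold change reflects T reliably only when f is high, and here that requires seeing dendrites during capture.

Now follow the fluorophore. Freezing and thawing damage membranes, so free mCherry disappears as sections air-dry, apparently by leakage. Fixation holds it in place, which makes the perfused images misleading. A farnesyl anchor is insufficient, and a nuclear label reveals no dendrites. However, a fluorophore joined to a multipass transmembrane protein stays visible through drying, ethanol and xylene.

It follows that you should use eNpHR3.0-YFP or ChR2-YFP, with no 2A or IRES separating the partners. Give both groups the same construct, since a functional pump or channel might affect Bdnf. If somata were enough, you would first pilot your existing reporter with fresh embedding and sections kept frozen until rapid dehydration, which can preserve tdTomato and EGFP.

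Overlapping arbors cannot be assigned to cells, so label about 10%. Evidence for retention is qualitative, so test the whole unfixed procedure yourself. Air-dry 10–12 µm sections for five minutes. Immediately before capture, give them 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene. Select at about 40×, capture before bleaching, and lyse batches within about an hour.

At 2–3 pg per soma, 100–300 somata supply under a nanogram. Therefore, pool each mouse's lysates on one column and use low-input amplification before qPCR. Assess integrity on a separate pool of thousands.

Finally, somata overlap, so f never reaches one. Check cell-type markers and look for around tenfold reporter enrichment over unlabeled neighbors in both groups before calculating the effect of running.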